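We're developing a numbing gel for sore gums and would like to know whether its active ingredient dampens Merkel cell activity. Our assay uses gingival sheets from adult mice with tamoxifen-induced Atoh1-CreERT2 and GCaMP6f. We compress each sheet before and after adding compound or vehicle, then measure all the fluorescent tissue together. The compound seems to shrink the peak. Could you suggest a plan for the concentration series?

Hold off on the series until you know which cells the compound is affecting. Your driver can label largely non-Merkel cells in the mouth, and such cells produce their own calcium responses to pressure. Your peak could shrink while Merkel cells remain entirely unaffected.

Stain gingival whole mounts for GFP and the Merkel marker keratin 8. Work out what share of GFP-positive cells, or area, carries both. Information on this driver is limited, so keep it if nearly all your label passes.

Otherwise, build the assay on VGLUT3-Cre;GCaMP6f and verify that cross too. Analyze only cells in clusters, because nearly all of those should be Merkel cells, whereas most scattered gingival cells will not be. Give each 9–12 µm cell body its own outline and divide its background-corrected fluorescence change by its baseline.

Then compare the same cells before and after each concentration at matched displacement, retaining your vehicle controls. Check viability with 75 mM KCl after washout. For now, report only an apparent effect on labeled gingival epithelial cells.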